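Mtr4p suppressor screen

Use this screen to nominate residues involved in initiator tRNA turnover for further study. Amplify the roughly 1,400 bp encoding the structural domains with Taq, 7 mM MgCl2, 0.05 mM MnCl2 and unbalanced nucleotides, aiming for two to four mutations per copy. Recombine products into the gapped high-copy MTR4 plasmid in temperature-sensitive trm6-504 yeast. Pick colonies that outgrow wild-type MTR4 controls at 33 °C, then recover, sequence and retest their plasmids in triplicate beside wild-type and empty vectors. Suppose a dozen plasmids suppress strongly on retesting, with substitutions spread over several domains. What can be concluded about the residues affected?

The obvious reading is that the substitutions mark residues needed for tRNA turnover, and that several domains therefore contribute. Retesting does establish that each plasmid causes suppression.

However, retesting carries all of a plasmid's mutations along together. At two to four nucleotide changes per copy, with roughly two thirds altering an amino acid, a typical clone has about two substitutions, and one may be enough to suppress. A dozen plasmids could thus yield around two dozen substitutions, about half of them passengers. Passengers fall throughout the amplified region, so they would produce a spread over several domains even if every causal change lay in one.

The screen therefore identifies suppressing alleles, but the full list of substitutions is not a map of functional residues. A residue is a strong nominee if it is the only one changed in a clone or recurs in independent clones. For the rest, rebuild each substitution singly and retest at 33 °C before assigning a role to the residue or its domain.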